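# Compare a conditional knockdown with its parent

A Plasmodium falciparum line with a tagged, chimeric channel protein under TetR-DOZI control can have impaired transport even on anhydrotetracycline (aTc). Withdrawing aTc can then remove about 90% of the protein without detectably changing permeability. If you treat the +aTc culture as normal, you miss the defect and may wrongly call the protein unnecessary.

This happens in the CLAG3 knockdown clone C3-TetR, although a complete knockout removes about two-thirds of permeability. The deficit on aTc may reflect incomplete rescue of translation. Poor function of the altered protein, lingering blasticidin S effects or a clonal quirk are also possible. The protein left after withdrawal may suffice to maintain transport.

A different target or construct might behave differently, so do not assume that TetR-DOZI lines are commonly impaired. In any system, however, a within-line comparison hides defects that both arms share, and healthy growth does not prove normal function. By default, assay the parent at least once, especially before interpreting a null result. This reveals a shared deficit for the cost of one extra culture, though it does not identify the cause.

## Procedure

1. Grow the unmodified parent alongside the engineered line with and without 2 μM aTc. Add an aTc-treated parent to control for the drug itself.

2. Measure absolute activity in stage-matched cultures in at least three independent trials. For host-cell permeability, use the reciprocal of the inhibitor-free lysis half-time in 280 mM sorbitol.

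3. Compare each arm with the parent before comparing the arms with each other. If aTc alters the parent, adjust the dose or correct for that effect.

4. If the +aTc line is low, blot it against the parent with an antibody to the native protein. Try a second clone or a tag-only line before blaming the amount of target protein. Do not count on extra aTc: in this clone, limited evidence suggests that 4 μM does not restore transport and brings toxicity.

5. If withdrawal has no detectable effect, a workable follow-up is a knockout in the same background, at the cost of making another line. Check paralogue transcripts too, since another gene may compensate.

## Which comparison to use

The usual two-arm comparison is right for measuring how much protein withdrawal removes. It also shows that the protein contributes, whatever the baseline, when withdrawal causes a clear defect and aTc itself does not affect the readout.

If the +aTc line matches the parent within a margin that matters to you, use it as your reference. If both arms are equally low, report that the line is impaired and that depletion had no detectable further effect, and do not call the protein dispensable.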